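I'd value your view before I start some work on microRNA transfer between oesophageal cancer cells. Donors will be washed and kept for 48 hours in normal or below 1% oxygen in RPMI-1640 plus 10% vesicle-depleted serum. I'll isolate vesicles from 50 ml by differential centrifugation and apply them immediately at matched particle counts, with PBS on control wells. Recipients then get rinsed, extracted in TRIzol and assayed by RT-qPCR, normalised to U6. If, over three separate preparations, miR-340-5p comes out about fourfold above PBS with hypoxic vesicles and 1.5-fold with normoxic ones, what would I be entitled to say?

You could say that, particle for particle, vesicle preparations from hypoxic donors raise miR-340-5p in recipient cells more than those from normoxic donors do. The rises are about fourfold and 1.5-fold over PBS, a difference of roughly 2.7-fold, and the result is consistent with vesicle-mediated transfer.

Free RNA carried over from the medium is an unlikely explanation. Naked microRNA is degraded quickly in 10% serum, and it is far too small to sediment efficiently at the speeds that pellet vesicles, so nearly all that survives leaves with the supernatant. The remaining trace would enter cells poorly without a transfection reagent, and you rinse the recipients before extraction. Any background from the serum itself is also shared by both preparations, so it would not readily explain the larger hypoxic effect.

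Matching particle counts means that the difference is not simply due to hypoxic cells releasing more vesicles. Treat the three preparations as your three replicates, compare the groups on ΔCt values, and report the individual fold changes with confidence intervals. The hypoxic versus normoxic comparison is the main one to test.

Your assay measures total cell-associated miR-340-5p, whether delivered or made by the recipient, so I would word the finding as follows: "Vesicles from hypoxic oesophageal cancer cells increased recipient miR-340-5p more than equal numbers of normoxic vesicles."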